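Why do well-tried numbers fail on close relatives? I have been reading about strand displacement, in which one DNA strand pushes another off its partner. Make that partner PNA, an artificial cousin of DNA, and the customary rates are about ten times too optimistic, or worse. Tighter pairing is probably part of the reason.

Then there are mice warmed to imitate fever. A chamber tuned for C57BL/6J animals drives C58/J animals too hot, although they are cooler at rest. Their restlessness might add heat, but that is untested. The mechanisms are unrelated, yet each prediction really describes the old subject.

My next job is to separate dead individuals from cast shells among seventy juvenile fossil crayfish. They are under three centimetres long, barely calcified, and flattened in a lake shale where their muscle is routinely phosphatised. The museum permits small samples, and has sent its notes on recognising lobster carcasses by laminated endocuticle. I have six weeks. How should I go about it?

Kinship makes those notes tempting, but the two groups differ in exactly the tissue being judged, so I could end up merely assuming that they are alike. The lobster is my all-DNA reaction, or my standard mouse, and its heavy resorption before moulting is the setting I'd be copying. If these juveniles leave more behind, I would turn ordinary growth into juvenile mortality.

I can't know that yet. Still, thin-shelled fossil prawn moults can be as finely laminated as carcasses, though the evidence is scanty. And unlike a chamber, a yes-or-no character can't be turned down a few degrees, so I need an independent one.

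I'll look for muscle in daylight and at 365 nm, and call its owners carcasses. For empty-looking bodies I'll record several 1 mm² spectra through a 410 nm long-pass filter, normalise each to its peak, and compare with muscle and cuticle from this shale. Well-exposed bodies without muscle will be moults, with selective carapace loss as support if burial was quiet and quick. Unless lamination separates a handful of these known cases, anything resting on it alone stays indeterminate.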